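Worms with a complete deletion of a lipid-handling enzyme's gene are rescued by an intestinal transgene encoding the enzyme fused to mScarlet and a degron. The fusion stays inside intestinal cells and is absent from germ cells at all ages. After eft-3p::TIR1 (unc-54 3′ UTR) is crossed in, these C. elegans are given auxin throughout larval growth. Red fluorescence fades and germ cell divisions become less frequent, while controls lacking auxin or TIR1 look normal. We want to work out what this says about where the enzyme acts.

The usual approach assigns any eft-3p::TIR1 phenotype to the soma, and its flaw is that this driver can also remove protein from germ cells. We can derive when that matters.

Let S and G be the starting amounts of target in soma and germ line. Let s and g be the fractions that survive treatment. The two losses are then:

Somatic loss = S(1 − s)

Germline loss = G(1 − g)

A phenotype could arise from either loss or from both. Attributing it to the soma from this experiment alone requires the second to be negligible, which happens if g is near one or G is zero.

When a protein occupies both compartments, one cannot assume that g is near one. Prolonged auxin exposure can drive it far lower, probably through weak germline TIR1 expression. One must then measure g and compare germline-only depletion with single-tissue somatic depletion. This behavior rests on limited evidence and is not seen consistently across laboratories, so check germ cell fluorescence for any target that is present there.

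Here the native gene is deleted, and the only enzyme is a fusion that never appears in germ cells. Thus G is zero, and germline loss is zero however much TIR1 those cells make. The standard analysis follows.

First, measure intestinal fluorescence, which is the sum of target signal and background. Second, estimate that background in driver animals without the fusion. Third, measure fusion animals without TIR1 as the undepleted reference. Removing background from both readings gives:

s = (test − background)/(reference − background)

Fourth, calculate s without auxin as well, to detect basal degradation. Finally, compare division frequencies in stage-matched animals against the controls.

A low s together with reduced division supports the straightforward conclusion. In this strain, the intestinal enzyme promotes germ cell division non-autonomously.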